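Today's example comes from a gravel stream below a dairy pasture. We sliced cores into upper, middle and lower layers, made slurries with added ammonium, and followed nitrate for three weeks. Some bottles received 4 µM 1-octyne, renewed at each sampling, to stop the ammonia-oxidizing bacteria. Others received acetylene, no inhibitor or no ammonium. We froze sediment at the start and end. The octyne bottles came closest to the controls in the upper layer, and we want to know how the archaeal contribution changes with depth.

You may be tempted to say that archaea matter most near the surface. But you would see the same pattern if octyne simply worked less well there. Even with renewal, sediment bacteria can keep from about a tenth to over half of their activity.

Ignoring growth, and assuming archaea are unaffected, the octyne-to-control ratio is R = a + f(1 − a). Here a is the archaeal share and f is the fraction of bacterial activity left. Your ratio is therefore only a ceiling on a.

So thaw those samples and count bacterial and archaeal amoA genes by qPCR. If bacteria multiplied under octyne while nitrate accumulated, inhibition was incomplete, assuming they grow only by oxidizing ammonia. Then fit a two-group growth model to nitrate and gene counts from all treatments, giving each layer its own f. Integrate each group's uninhibited rate to get its share.

Octyne has performed well in cultures and soils, and the evidence for failure is limited and indirect. That is why you check your own layers before explaining their ecology.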